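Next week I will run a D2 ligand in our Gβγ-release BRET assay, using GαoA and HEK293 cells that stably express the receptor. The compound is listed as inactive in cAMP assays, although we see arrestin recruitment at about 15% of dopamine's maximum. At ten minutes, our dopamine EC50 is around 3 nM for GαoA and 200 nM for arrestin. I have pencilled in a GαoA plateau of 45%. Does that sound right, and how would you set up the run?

The usual approach is to take a weak response and raise it moderately for amplification, but that can miss the plateau by 30 percentage points or more. Predict 95-100% of dopamine's maximum. Dopamine is nearly seventyfold more potent in your GαoA assay, which suggests enough spare receptors for even feeble activation to saturate the sensor. A negative cAMP result does not rule this out.

1. Titrate up to about 10 µM and fit with the maximum free. Expect a smaller potency shift between assays than dopamine shows.
2. Run dopamine and aripiprazole alongside. Findings differ between labs, so use this pair to check the prediction in your cells. If their plateaus match, curve height cannot rank efficacy.
3. Judge efficacy from Gαi1 activation or arrestin recruitment, keeping read time and GRK2 levels constant.
4. If bias matters, fit each pathway globally to the operational model to obtain log(τ/KA), where τ is efficacy and KA is the functional dissociation constant. Subtract dopamine's value, then test whether the differences vary significantly between pathways.

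A full GαoA curve beside your small arrestin response could be entirely unbiased.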